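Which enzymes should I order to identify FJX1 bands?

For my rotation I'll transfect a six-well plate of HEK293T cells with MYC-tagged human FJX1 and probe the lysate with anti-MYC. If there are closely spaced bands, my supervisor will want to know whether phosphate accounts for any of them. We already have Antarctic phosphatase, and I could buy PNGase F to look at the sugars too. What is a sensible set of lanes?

Most people would try each enzyme separately and blame any surviving pair on cleavage or O-glycans. In your system, however, one FJX1 doublet survives either enzyme alone and collapses into one band with both, which suggests phosphorylation. Another merges with PNGase F alone, so follow each pair individually.

Match denaturation and buffers across tubes, include protease inhibitors, and deglycosylate before adding phosphatase. Buy the PNGase F and run four lanes: untreated, phosphatase, PNGase F, and both. Base your answer about phosphate on the comparison between the last two.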